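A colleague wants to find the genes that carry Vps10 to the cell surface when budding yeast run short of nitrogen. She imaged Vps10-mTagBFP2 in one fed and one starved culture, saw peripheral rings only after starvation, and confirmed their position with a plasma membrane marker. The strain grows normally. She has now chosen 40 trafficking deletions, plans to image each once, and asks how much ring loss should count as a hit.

Hold the screen until the starvation response has been reproduced with Vps10-GFP. Every hit depends on the ring reflecting real transport, yet many mTagBFP2 fusions show spurious plasma membrane rings that come and go between experiments. A deletion imaged on an occasion when the artifact was absent would look like a transport mutant, whatever cutoff she chose. Healthy growth does not establish correct localization, and marker overlap says nothing about why the fusion is there.

She should exchange only the fluorophore, preserving promoter, linker, terminus and copy number. She should then image fed and starved cultures of both strains in parallel on at least three days, recording the proportion of ringed cells day by day.

If starvation reliably produces GFP rings too, she can screen with that strain and use its daily variation to guide her cutoff. If rings form only with mTagBFP2, they are probably a tag artifact and give her no basis for a screen. This artifact has not been characterized in starved cells, so either outcome remains possible.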